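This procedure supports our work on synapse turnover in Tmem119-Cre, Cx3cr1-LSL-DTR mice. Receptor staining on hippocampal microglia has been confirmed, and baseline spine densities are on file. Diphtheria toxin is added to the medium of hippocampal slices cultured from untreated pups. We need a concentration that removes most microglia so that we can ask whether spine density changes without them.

When this cross receives toxin systemically, lung interstitial macrophages, which express both drivers, die at about a tenth of the dose that reduces microglia. Such experiments need an organ-wide expression screen, low doses and early peripheral harvests. Here the toxin meets only isolated brain tissue, so lung loss cannot contribute. Ordinary titration against the target is appropriate.

1. Distribute slices from each pup across vehicle and increasing toxin concentrations, so that differences between animals do not mimic a dose effect.

2. Treat slices from receptor-negative littermates identically, because this reveals toxicity unrelated to the receptor.

3. Count Iba1-positive cells at the start and end of the planned imaging period, since depletion must last through the measurement.

4. Check neuronal viability and slice structure, because general damage also changes spines.

5. Adopt the lowest concentration that removes most microglia and leaves slices healthy, since more adds risk without benefit. Proceed to spine imaging without collecting peripheral organs.

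6. Repeat the titration for each new lot, because potency varies.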